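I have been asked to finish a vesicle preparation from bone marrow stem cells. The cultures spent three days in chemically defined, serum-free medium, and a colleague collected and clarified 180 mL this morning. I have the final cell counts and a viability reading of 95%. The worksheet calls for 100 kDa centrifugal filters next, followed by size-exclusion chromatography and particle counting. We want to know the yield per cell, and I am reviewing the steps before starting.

A hasty review would wrongly reject these filters for depriving the cells of growth factors. That happens when serum is passed through a 100 kDa membrane and cells are fed the protein-poor filtrate, which can slow division despite normal viability. Our cells grew without serum, and the membrane only touches their medium after harvest, so it cannot have affected their growth.

I will follow the worksheet, keeping the retentate and running it over the column. Then I will subtract the total particles in identically processed cell-free medium and divide by the cell count.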